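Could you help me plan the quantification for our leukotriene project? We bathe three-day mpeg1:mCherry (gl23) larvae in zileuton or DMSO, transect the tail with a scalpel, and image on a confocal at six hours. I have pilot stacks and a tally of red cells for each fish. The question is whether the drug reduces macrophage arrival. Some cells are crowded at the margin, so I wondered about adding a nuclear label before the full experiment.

The most useful addition is a neutrophil reporter. Your line puts mCherry in a subset of neutrophils, and six hours is when neutrophil recruitment peaks. If zileuton only held back neutrophils, your tally could still fall. A nuclear label would help separate crowded cells while leaving them misidentified.

Here is how I would run it.

1. Breed your fish to mpx:GFP (i114). Use offspring with both transgenes for the experiment, and save some with each transgene alone.
2. Treat and cut as before, then collect red and green stacks spanning the entire tail thickness. Use the saved siblings to choose thresholds and test for bleed-through.
3. Outline the same area in every fish, from the end of the caudal vascular loop to the wound margin.
4. Work through single slices, since projections can merge neighbors. Mark cells as red-only (R), green-only (G) or double-positive (D). A D cell must have both colors throughout the same outline. A red cell holding green specks belongs in R.
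5. For each fish, give R as the macrophage number and G + D as the neutrophil number. Test your drug question on R.
6. Calculate D/(R + G + D) separately for zileuton and DMSO. D/R tells you how much red-only imaging would have overcounted.

Expect around a seventh of labeled cells in controls to be double-positive, enough to inflate macrophages by roughly a third. Please do not subtract that from your pilot. The estimate rests on limited evidence, and the drug may itself change the fraction.

To check the assignments, record a brief movie. D cells should be rounder and travel faster and straighter than R cells. If the macrophage effect survives and matters to your conclusions, confirm it with a csf1r reporter, leaving out the labeled pigment cells.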